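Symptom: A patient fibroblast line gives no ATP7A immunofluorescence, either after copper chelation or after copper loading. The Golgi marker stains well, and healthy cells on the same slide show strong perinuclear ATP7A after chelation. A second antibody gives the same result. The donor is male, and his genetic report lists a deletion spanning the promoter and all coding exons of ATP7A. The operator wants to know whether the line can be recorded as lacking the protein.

Action: Record the line as lacking ATP7A. Blank staining can mislead when a cell still makes the protein, typically from a missense allele with normal transcript, because ATP7A that is spread outside the Golgi can be too faint to see. Such lines need a Western blot to separate dispersal from loss. This donor, however, has lost his only copy of the X-linked gene, so there is no protein to disperse. The healthy cells show that the staining worked. No further test is needed, and the line will make a useful negative control.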